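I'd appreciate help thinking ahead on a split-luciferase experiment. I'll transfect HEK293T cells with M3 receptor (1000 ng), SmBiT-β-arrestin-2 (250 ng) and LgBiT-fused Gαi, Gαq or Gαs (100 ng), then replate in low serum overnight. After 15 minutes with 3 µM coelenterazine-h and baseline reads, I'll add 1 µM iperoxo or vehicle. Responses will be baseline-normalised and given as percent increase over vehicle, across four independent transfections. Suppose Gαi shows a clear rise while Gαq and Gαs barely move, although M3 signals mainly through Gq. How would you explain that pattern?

This assay reports how close a Gα subunit comes to β-arrestin, which need not track the G protein that the receptor activates best. Before accepting that explanation, I would consider what else your components could do.

The three plasmids may express unequally. However, normalising to baseline and vehicle cancels simple differences in brightness. Abundance would explain the pattern only if both Gαq and Gαs were near the detection floor, or had such high basal signals that a response was buried. That is possible but not the likeliest reading, and your raw counts will largely reveal it.

The tags could also contribute. SmBiT and LgBiT bind too weakly to force much association, but LgBiT could be poorly oriented in one fusion, and arrestin arriving at the membrane could meet Gα by chance. Crowding alone should affect all three membrane-anchored subunits to some degree, so it explains a selective rise poorly. Orientation mainly limits how firmly you can interpret the two negatives.

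The remaining reagents and handling offer little room for a Gαi-specific artefact. Coelenterazine-h decays and autoxidises, serum affects its background, and adding liquid disturbs cells and temperature, but vehicle wells share all of these. Replating and overnight low serum are common to every construct, as is the plate surface. Iperoxo at 1 µM should saturate M3, and any direct effect on the luciferase would appear with all three fusions.

I would explain the pattern as agonist-induced, preferential association of Gαi with β-arrestin-2, separate from M3's canonical Gq coupling. Gq can be activated catalytically and leave without lingering near arrestin, while receptor-recruited arrestin forms a complex containing Gαi. The result does not imply that M3 has switched to Gi signalling, and proximity alone does not establish direct binding.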